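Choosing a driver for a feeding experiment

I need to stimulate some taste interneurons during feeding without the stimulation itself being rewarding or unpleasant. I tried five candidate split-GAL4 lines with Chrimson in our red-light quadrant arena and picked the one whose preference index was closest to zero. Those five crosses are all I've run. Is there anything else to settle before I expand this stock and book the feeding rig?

Best answer: Yes, you may have picked an aversive driver. Red light can attract flies that carry only empty split-GAL4 hemidrivers and Chrimson, even when ordinary empty GAL4 flies show no preference. Against that background, scoring zero means activation pushes flies away.

How widely this occurs is uncertain, so check before expanding anything. Rerun your candidates alongside the empty split crossed to the same Chrimson stock, matching retinal, rearing and light. Subtract the control's mean index from each candidate's. Choose a driver only if that difference's confidence interval lies within a preset margin of negligible effect.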